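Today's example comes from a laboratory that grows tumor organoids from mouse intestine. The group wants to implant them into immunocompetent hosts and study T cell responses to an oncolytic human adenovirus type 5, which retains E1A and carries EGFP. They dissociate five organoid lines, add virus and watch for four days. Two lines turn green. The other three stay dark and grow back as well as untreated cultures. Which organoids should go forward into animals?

Possibly all five. In mouse cells this virus can enter, express E1A and then stall, giving you no fluorescence, hexon or death. Such cells can still raise MHC I and CD80, and their tumors can respond to treatment.

So let E1A decide. Give each line 0, 10, 100 and 1,000 PFU per cell, and blot at 24 and 48 hours. Include permissive human cells, plus an immediately washed sample to reveal carryover. Settle faint bands by RT-qPCR with a no-reverse-transcriptase control. Keep anything that makes new E1A, and reject a line only if the top dose is negative while the human control works.

Next, stain live cells for MHC I and CD80 at about 100 PFU per cell, without an EGFP gate. Divide treated by mock background-subtracted median fluorescence in three independent experiments.

The evidence comes from one mouse line and one backbone, so organoids need their own confirmation. Compare vehicle, live virus, UV-inactivated virus and, if yours is armed, unarmed vector in mice. Then deplete CD8 cells to test immune dependence.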